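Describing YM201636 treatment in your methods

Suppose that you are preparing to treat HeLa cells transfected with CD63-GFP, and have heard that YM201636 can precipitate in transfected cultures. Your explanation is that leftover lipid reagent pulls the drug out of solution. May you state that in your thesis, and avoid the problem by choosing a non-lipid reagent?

No. The drug can precipitate easily with transfection reagents present, but the observation is informal. Leftover reagent is only a probable cause, and the mechanism and affected products remain unresolved.

1. Whichever reagent you choose, wash at least three times with complete medium, because this works in transfected HeLa cells.
2. Supply the drug in fresh medium, to avoid reintroducing reagent.
3. Examine the culture for precipitate, because vacuoles cannot certify the dose when even 100 nM acts mildly in four hours.
4. Report the washes and what you see, and present your explanation as a hypothesis.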